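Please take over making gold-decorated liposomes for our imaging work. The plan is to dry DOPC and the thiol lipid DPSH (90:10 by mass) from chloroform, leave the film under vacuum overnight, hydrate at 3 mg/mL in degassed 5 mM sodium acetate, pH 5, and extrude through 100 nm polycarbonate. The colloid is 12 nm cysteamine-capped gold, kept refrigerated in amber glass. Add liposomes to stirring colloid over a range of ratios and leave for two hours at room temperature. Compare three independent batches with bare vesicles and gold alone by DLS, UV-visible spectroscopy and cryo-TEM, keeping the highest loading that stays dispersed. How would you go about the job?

I'll start with charge, since it governs whether the colloid survives mixing. At pH 5, cysteamine's amines are protonated and keep the gold positive. Dilute, monovalent acetate screens that charge only weakly and should not bridge particles as citrate or phosphate might. DPSH has a negatively charged phosphate, so gold should be drawn to the membrane, where lipid thiols can displace cysteamine. Degassing and mild acidity slow thiol oxidation, and lipid hydrolysis should be negligible over two hours.

Opposite charges could also cause gold to bridge vesicles into clumps. Adding liposomes to stirred colloid keeps gold in excess initially, which favours coating, and the ratio series should locate the unstable region. DPSH's saturated chains might cluster, but at roughly a tenth of a fluid DOPC membrane they are unlikely to obstruct extrusion.

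Could a preparation pass all three measurements and still be the wrong material? Free gold beside bare vesicles could give an ambiguous DLS result, and a plasmon shift could mean either dense decoration or aggregation. Cryo-TEM separates those cases and also reveals ruptured vesicles, without drying particles onto them. What none of these methods establishes is whether the gold is held by sulfur bonds or by charge alone. That would matter for a claim about bonding, but the stated goal is dispersed, decorated vesicles. With mobile lipid thiols held against gold bearing a short, exchangeable ligand, I also expect at least some anchoring, so this doubt doesn't justify redesigning the preparation.

I would go ahead as planned, making the three batches, comparing them with bare vesicles and gold alone, and keeping the highest loading that stays dispersed. I am fairly confident in the chemistry. The main remaining risk is aggregation near charge neutrality, which the ratio series is already designed to catch.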